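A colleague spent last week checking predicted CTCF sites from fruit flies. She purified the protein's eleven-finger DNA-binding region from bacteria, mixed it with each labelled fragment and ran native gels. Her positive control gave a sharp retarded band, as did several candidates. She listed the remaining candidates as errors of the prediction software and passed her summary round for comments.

Retest the rejected candidates with full-length Drosophila CTCF before blaming the software. The finger region can bind some authentic sites while failing on others, so a good positive control does not validate its negatives. The complete protein can be purified in active form from E. coli as a GST fusion. She should run a concentration series of it, with a known site, an unrelated fragment and GST alone for comparison. If those behave, a candidate shifted only by the complete protein counts as bound. Until then, her summary should call the unshifted fragments inconclusive.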